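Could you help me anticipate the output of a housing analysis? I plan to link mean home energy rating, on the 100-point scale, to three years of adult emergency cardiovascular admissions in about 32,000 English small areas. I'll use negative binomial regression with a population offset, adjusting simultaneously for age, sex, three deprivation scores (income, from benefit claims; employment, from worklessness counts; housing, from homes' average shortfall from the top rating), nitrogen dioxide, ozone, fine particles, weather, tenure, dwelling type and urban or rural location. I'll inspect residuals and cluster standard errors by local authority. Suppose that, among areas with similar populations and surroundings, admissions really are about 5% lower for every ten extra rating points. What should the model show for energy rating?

At first sight, you would expect a rate ratio of about 0.95 per ten rating points, or 0.995 per point, with a fairly narrow interval given 32,000 areas.

Correlated covariates could threaten that, but most of yours are harmless. Income and employment deprivation overlap heavily, as do the pollutants, which makes their own coefficients less precise. That matters little for energy rating as long as it has variation that they cannot predict.

Your housing deprivation score is different. Average shortfall from the top rating is just 100 minus mean rating, so your exposure is in the model twice. You would be asking what happens when rating rises while its shortfall stays fixed, which is impossible. Neither more data nor clustered standard errors can separate the two, and the residuals may look perfectly normal.

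The software will either drop one term or report a singular fit. If it drops the housing score, you will get about 0.95, but only because of which term it removed. If it drops rating, the effect will appear as about 1.05 per ten points of shortfall. Should rounding or different data years make the two slightly unequal, expect an unstable estimate with a very wide interval.

As specified, then, the model cannot estimate the energy rating effect. Remove the housing score, or replace it with something independent of ratings, such as overcrowding, and you should recover about 0.95 per ten points.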